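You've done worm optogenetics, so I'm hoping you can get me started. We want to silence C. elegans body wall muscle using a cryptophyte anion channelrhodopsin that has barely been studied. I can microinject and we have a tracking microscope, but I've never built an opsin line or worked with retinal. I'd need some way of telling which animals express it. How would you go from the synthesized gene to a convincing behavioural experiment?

I'd express a fluorescent fusion from the myo-3 promoter and measure body length during illumination. Chloride conductance relaxes the muscle, so worms should stop and lengthen by a few percent. Build a GtACR2 line alongside as a positive control, since it is known to work there.

Order the gene codon-optimized for C. elegans with synthetic introns, keeping roughly the first 300 residues to cover the membrane domain. Fuse GFP or mCherry to its C terminus and use the unc-54 3′ UTR. Inject at about 20 ng/µl, with a pharyngeal marker such as myo-2p::mCherry at 2 ng/µl and carrier DNA to 100 ng/µl. Use lite-1(ce314) animals if possible, because wild-type worms flee blue light. Keep three independent lines, pick by the marker, and check for fluorescence along the muscle membranes, as arrays are mosaic.

Worms need to be fed all-trans retinal. Make a 100 mM stock in ethanol and store it dark at −20 °C. Mix 1 µl into 300 µl of OP50 per plate, put L4s on overnight in foil, and test young adults. Pick transgenics the day before so that the excitation light doesn't affect the assay.

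Track under red or infrared light, recording 10 seconds of baseline, 5 seconds of illumination and 20 seconds of recovery. Start near 1 mW/mm² and try both 470 and 530 nm, since the spectrum is uncertain. Measure speed and length relative to baseline in 15 to 20 animals per group over three days, blinded. Compare with transgenics given ethanol alone and non-transgenic siblings given retinal. Rapid, reversible, retinal-dependent elongation that grows with intensity is the convincing result. Swimming assays make a good quick screen, because arrested thrashing is obvious.

If only GtACR2 works, look for intracellular clumps, then try less DNA or added trafficking signals, such as the Kir2.1 signal between opsin and tag. If localization looks good, try other wavelengths and more light. Channelrhodopsins usually tolerate fusions, but a C-terminal tag can silence the occasional rhodopsin, so before calling yours inactive, try it untagged with GFP expressed separately through an SL2 sequence. Contraction would suggest depolarization, so check ion selectivity in oocytes or HEK cells before calling it a silencer.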